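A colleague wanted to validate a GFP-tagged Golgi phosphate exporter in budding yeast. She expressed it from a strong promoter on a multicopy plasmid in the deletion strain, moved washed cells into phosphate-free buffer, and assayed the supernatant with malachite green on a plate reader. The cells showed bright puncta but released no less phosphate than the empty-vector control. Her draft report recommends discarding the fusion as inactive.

That recommendation is premature. Overproducing a working Golgi exporter can release as much phosphate as deleting it, probably because a barely visible portion sits in the plasma membrane. A supernatant assay cannot separate those routes. She should integrate one copy under its own promoter, verify normal transcript levels in at least two isolates, and compare their release with wild type and the deletion. A return to wild-type release would validate the fusion. The multicopy plasmid deserves its own experiment in wild-type cells against empty vector, where added release cannot mean failed rescue.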